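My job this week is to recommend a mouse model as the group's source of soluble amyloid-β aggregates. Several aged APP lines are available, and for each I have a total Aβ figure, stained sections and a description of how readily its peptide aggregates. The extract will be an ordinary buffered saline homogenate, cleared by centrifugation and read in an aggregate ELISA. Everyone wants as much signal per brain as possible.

I was about to sort by total Aβ, but what matters is what stays above the pellet. I need to settle the spin first, then look at how compact the plaques are.

At 16,000 g, dense cores should mostly sediment, while diffuse deposits probably break into fragments that remain suspended. A fast-aggregating line with loose plaques could be my richest source, even if it is poor in total Aβ and small oligomers. At 100,000 g I would lose that reservoir, so I would favour a dense-plaque line instead.

The support for this is slim, and age or gentler homogenisation could change it. I will make a 16,000 g supernatant from each candidate, respin part at 100,000 g, and titrate both with our antibody pair. One minus the ratio of high-speed to low-speed concentration tells me the sedimentable share. For the fraction we adopt, I will rank lines by volume times the dilution factor that reaches our target signal. If the winning extract is largely sedimentable, I must keep it mixed while aliquoting and warn everyone against spinning it again.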